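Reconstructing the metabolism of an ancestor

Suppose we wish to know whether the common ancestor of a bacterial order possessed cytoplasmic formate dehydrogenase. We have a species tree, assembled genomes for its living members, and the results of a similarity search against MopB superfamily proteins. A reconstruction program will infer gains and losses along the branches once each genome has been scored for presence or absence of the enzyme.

Most people would begin by filtering at 30% identity and 70% coverage and scoring presence from the best match, trusting Nqo3 references to draw off the noncatalytic relatives. They do not do so reliably. Nqo3/NuoG of complex I retains the MopB fold and the N-terminal iron-sulfur domains, while its missing metal ligand has a negligible effect on the score. An inherited respiratory subunit can thus produce the appearance of an ancient formate dehydrogenase. The presence table must instead be built in five steps, of which the second and third matter most.

1. Search the nucleotide assemblies and translate each matching gene in full. Carry selenocysteine through to the alignment, because automatic annotation often ends the protein at its codon.
2. Align all candidates, whatever their scores, with characterized catalytic and cofactor-less proteins. Identify the metal-ligand column from an enzyme of known structure, keeping it distinct from the cysteines that hold iron-sulfur clusters.
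3. Retain sequences showing cysteine or selenocysteine in this column. Remove those that align well without it. Classify partial or ambiguous sequences as unresolved.
4. Compare the decisions with a protein tree and gene neighborhoods. Formate dehydrogenase partners support the enzyme, while complex I neighbors indicate NuoG. If complex I repeatedly appears without NuoG, suspect mislabeling and widen the reference set.
5. Score a genome as positive when it has at least one retained sequence. Calculate prevalence as positive genomes divided by genomes surveyed, both with and without unresolved candidates. Give the fraction of hits removed and revise any family ranking.

Run the reconstruction on both versions of the table. The misassigned share can be substantial but is not well quantified, so it must be measured for each dataset. Even a stable ancestral assignment leaves substrate, activity and direction unproven. Nor does this residue rule extend to all MopB families: some use serine or aspartate, and AioA and IdrA need no protein ligand.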